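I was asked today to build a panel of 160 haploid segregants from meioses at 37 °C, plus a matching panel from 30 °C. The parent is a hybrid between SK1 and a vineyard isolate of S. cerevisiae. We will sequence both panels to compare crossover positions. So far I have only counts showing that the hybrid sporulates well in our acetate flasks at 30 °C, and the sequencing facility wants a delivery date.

I need forty fully viable tetrads per panel, so the date hangs on the hot sporulation. At 37 °C even SK1 nearly fails in liquid, yet it sporulates well on agar. I'll plan around plates before considering any retreat to milder heat.

I'll grow three colonies overnight at 30 °C in 5 mL YPD each, spin gently for two minutes and take each pellet up in 450 µL sterile water. Each plate gets 150 µL, on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Both panels must come from plates, held ten days at their respective temperatures, or I couldn't attribute a shift in crossovers to heat.

SK1 hybrids often manage 37 °C this way, but I can't assume ours will. I'll run flasks alongside as a pilot, count 200 cells twice and judge by four-spored asci. Dissecting about 24 tetrads per temperature will then show roughly how many I must pull to get forty complete sets. I'll give the facility a date once those spores have grown.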